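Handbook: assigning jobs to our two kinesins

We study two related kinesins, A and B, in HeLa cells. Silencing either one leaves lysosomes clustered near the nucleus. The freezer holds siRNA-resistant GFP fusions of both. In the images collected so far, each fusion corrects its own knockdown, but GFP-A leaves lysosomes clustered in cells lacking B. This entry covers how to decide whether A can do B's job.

1. Repeat the failed rescue with untagged A before calling B unique. GFP can leave A enough activity for its own job but too little for B's, so even perfect self-rescue in this assay does not validate the failure.
2. Clone both siRNA-resistant kinesins without tags, with GFP expressed separately from the same plasmid, so you can still find transfected cells.
3. Give each knockdown empty vector, untagged A, untagged B or a fusion, in parallel, so that day-to-day variation cannot mimic a tag effect.
4. Immunoblot the kinesins, because unequal doses can also mimic one.
5. Compare lysosome positions with both unrescued and control cells, to distinguish partial from full recovery.
6. If untagged A rescues B's knockdown, report substitution at that expression level. Claim a B-specific function only if untagged A fails despite adequate expression and self-rescue, while B succeeds.
7. Decide each direction and readout separately, since substitution in one does not imply another.

Evidence on how often tags mislead in this way is thin. Step 3 checks it for our constructs.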